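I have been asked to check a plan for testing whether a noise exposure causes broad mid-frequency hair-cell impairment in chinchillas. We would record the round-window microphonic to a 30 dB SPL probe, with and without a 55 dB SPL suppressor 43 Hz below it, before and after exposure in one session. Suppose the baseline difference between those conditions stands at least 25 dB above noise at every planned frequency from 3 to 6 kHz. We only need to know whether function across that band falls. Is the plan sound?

Most people would keep the suppressor beside the probe, subtract, and compare before with after. I want to see whether anything here argues against that.

The usual objection is lost signal. At the chinchilla round window, close spacing leaves a residual about 18 dB below the response to a 4-kHz probe alone. When that puts the baseline near the noise, there is little room to see a decline. I would then put the suppressor at the target frequency and the probe at that frequency divided by 2.1.

Our baselines, though, would be at least 25 dB above noise throughout the band. A workable requirement is more than 6 dB, so the shortage of signal is absent. Nor would wider spacing enlarge the effect of the exposure. Once its residual clears noise, a nearby suppressor registers broad mid-frequency damage about as strongly as a higher one.

That leaves the ordinary procedure.

1. I will send the two tones through separate speakers at the planned levels, keeping the suppressor 43 Hz below the probe throughout the sweep.
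2. At each frequency, I will record the probe alone and with the suppressor, then repeat both conditions.
3. I will take the vector difference at the probe frequency for each repeat. The mean of the two gives my residual, and half their difference gives my noise estimate.
4. After exposure, I will run the identical sweep with the electrode undisturbed and estimate noise again.
5. I will express each change as 20 log10 of the later residual magnitude over the baseline magnitude. If a residual sinks into noise, I will report the drop as a lower bound.
6. I will plot the changes across the band. They belong to the suppressor's place, which at this spacing is practically the probe's place too.

The plan is sound, and I will approve it with the nearby suppressor.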